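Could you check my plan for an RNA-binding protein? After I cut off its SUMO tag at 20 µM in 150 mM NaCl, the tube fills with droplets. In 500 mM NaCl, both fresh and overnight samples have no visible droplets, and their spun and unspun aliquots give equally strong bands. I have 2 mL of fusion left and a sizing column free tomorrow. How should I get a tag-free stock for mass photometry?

Use 500 mM NaCl and proceed as usual. Raising salt and spinning goes wrong when condensates survive the salt and end up in the pellet. Yeast Edc3 and Pat1 behave that way, and call for an arginine screen within an hour of condensation. Your protein stays entirely in the supernatant at 500 mM NaCl, even after a night's aging, so you have no need for that screen.

1. Bring the fusion to 500 mM NaCl and cleave, checking completion on a gel. If the protease is slow there, cleave in your original buffer and add the salt afterward.
2. Spin, and load the supernatant on the sizing column equilibrated in the same high-salt buffer.
3. Pool the fractions containing cleaved protein, and keep the salt in the stock, since lowering it could bring the droplets back.
4. Dilute just before mass photometry, using matching buffer for the blank and calibrants.

Look for aggregates in the mass distribution as you normally would, and report the salt concentration with the oligomer masses.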